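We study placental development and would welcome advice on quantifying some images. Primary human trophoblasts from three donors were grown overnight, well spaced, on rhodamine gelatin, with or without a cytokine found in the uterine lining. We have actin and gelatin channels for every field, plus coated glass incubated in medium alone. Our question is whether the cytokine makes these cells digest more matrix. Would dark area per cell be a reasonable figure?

I would split that figure by location. Your cytokine might alter digestion at cell contacts, release of protease on vesicles, or both. The released component can respond far more strongly, and a combined number would blur it. Support for this comes from limited melanoma work, so first see whether the gaps between your trophoblasts contain more spots than the medium-only glass. If they do not, under-cell scoring is enough.

Otherwise, draw filled cell masks from actin and count spots on coded images. Divide spots outside the masks by the area that cells leave uncovered, which matters especially if treatment changes spreading. Separately, give the percentage of cells overlying spots and the underlying spots per degrading cell. Use degraded area in each zone where spots fuse. Compare within donors at equal density and incubation time.

Cytokines can also make cells crawl farther, leaving holes behind. Record both groups on the same rhodamine gelatin for 16 hours, with frames 10 minutes apart. More remote spots without greater speed argues against that explanation. You would then test secretion directly, by finding the protease in conditioned medium and vesicle pellets and seeing whether its knockdown removes the spots.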